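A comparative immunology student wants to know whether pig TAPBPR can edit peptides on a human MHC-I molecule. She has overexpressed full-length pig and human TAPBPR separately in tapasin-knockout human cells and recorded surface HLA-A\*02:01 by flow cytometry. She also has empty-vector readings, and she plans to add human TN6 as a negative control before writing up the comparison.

**Would rescue by the pig protein demonstrate editing?**

It would not. Human TN6 loses binding to folded MHC-I, yet rescues effectively when it carries its native transmembrane domain and tail. The likely explanation, which remains an inference, is that TAPBPR in the ER and Golgi recognizes nascent molecules more permissively. The pig protein might rescue that way too.

**How should she change the experiment?**

She should attach each luminal domain to the HLA-G transmembrane domain to allow surface expression. She should then run human wild type and TN6 with both anchors and compute (mutant − vector)/(wild type − vector) within each format. Native TN6 should score high. Chimeric rescue serves as an editing proxy only if wild type rescues and TN6 falls near zero.

**Would a negative pig chimera prove inactivity?**

No, because an active editor can fail in cells. Chicken TAPBPR does so as a chimera, possibly by sequestering MHC-I internally. She should measure total and surface TAPBPR, then test the purified pig ectodomain for fluorescent peptide loading.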